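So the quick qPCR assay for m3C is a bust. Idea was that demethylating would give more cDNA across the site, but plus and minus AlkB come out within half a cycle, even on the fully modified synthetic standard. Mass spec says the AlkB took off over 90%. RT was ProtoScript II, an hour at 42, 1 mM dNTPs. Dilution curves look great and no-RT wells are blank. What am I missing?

Most likely your RT is reading through the m3C. ProtoScript II does that readily at 42 °C with 1 mM dNTPs, usually inserting a wrong base, and qPCR counts the product anyway. Even 70% read-through would leave only half a cycle to gain.

To keep a qPCR readout, make the RT struggle. On your standard, plus and minus AlkB, try 1, 10, 40 and 1,000 µM dNTPs for 5 and 15 minutes, then reduce the enzyme if needed. Include the unmodified oligo, and choose the widest gap that still copies it reproducibly. If none works, try AMV RT.

Check the primer layout first, though. The RT primer must sit 3' of the site, and stopped cDNA must not be amplifiable, so keep the forward primer entirely 5' of it.

The other possibility is that RNA loss or carryover from the AlkB reaction cancels the gain. In that case, treatment will also delay the unmodified oligo. Quench with EDTA, column-purify both arms, and normalize to an amplicon that doesn't cross the site or to an unmodified spike-in.

If you can't get about three cycles on the standard, sequence the products from your present conditions and measure mismatches. Expect mainly C-to-T changes that fall after AlkB, which would confirm read-through. Sequencing is also better for partly modified samples, since even a perfect block gives just one cycle at 50% modification.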